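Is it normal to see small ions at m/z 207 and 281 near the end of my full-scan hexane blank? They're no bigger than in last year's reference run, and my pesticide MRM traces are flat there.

Yes, that is normal. The ions at m/z 207 and 281 are the classic siloxane background from column bleed, which rises as the oven approaches its final temperature. With levels unchanged since last year and flat MRM traces, there is nothing to fix, so carry on with your samples.

Keep this blank with the reference run for future comparisons. If the bleed ever climbs to several times this level under similar tune conditions, check for an air leak first, since oxygen damages a hot column.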